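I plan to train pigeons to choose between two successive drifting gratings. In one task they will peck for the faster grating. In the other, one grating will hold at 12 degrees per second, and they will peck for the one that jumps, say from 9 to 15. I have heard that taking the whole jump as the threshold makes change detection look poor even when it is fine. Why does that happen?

Your jump spans 6 degrees per second, yet the gratings only ever differ by 3. With equal, independent Gaussian noise, counting the whole jump gives an equally sensitive bird twice its ordinary threshold if it compares final speeds, or 1.41 times if it compares jumps. Fit accuracy against final speed minus 12, and compare tasks at 75% correct. A match implies equal sensitivity only if pigeons compare initial or final speeds, which you can check by varying base speed widely between gratings. Lead with the rescored threshold, and list the whole jump second.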